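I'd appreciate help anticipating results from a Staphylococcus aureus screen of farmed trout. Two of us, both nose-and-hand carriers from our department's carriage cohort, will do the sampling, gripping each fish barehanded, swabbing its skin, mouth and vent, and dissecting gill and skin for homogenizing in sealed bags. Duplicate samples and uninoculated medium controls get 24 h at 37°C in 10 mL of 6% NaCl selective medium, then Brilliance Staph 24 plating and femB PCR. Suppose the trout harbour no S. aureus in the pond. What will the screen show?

I start with where S. aureus could come from if the fish have none. Both samplers are known to carry it on their hands, and they will grip each fish firmly, pressing their skin against wet mucus that is then swabbed or cut out. Opening the mouth and dissecting offer further routes. The sealed bags protect the tissue only after that contact.

Would enough transfer to matter? I might hope that mucus and water would dilute it away, but this screen needs very little. A colonized hand could plausibly leave tens to thousands of cells, as a rough estimate, and 24 hours in salt broth at 37°C can amplify a handful into an easily plated population. Transfer will vary and may decline as successive fish rinse the hands, but touching the face can replenish it. I would expect it to happen repeatedly.

Then I ask whether the controls would expose it. The uninoculated medium never touches a hand or a fish, so it should stay clean. Duplicates come from the same handled animal, so they may well agree. Brilliance agar and femB PCR will correctly identify S. aureus, but cannot tell me who supplied it. Together, these checks could make contamination look convincing.

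So I expect the screen to show femB-confirmed positives in some, possibly many, of the trout, with clean medium controls, even though none carried it in the pond. Skin swabs and skin homogenates are the likeliest positives, although I can't predict the percentage. I would use fresh sterile gloves for each fish, masks and sterile instruments, ideally with non-carriers handling, and add blanks made by taking a sterile wet surrogate through the entire procedure. I would also compare any isolates with both samplers' nose and hand strains by spa typing or, better, genome sequencing before attributing them to the trout.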